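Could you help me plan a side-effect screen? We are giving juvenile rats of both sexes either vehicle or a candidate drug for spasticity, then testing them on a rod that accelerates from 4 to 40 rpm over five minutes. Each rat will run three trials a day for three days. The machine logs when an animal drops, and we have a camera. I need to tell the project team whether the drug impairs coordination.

Your drug could shorten fall times without changing stepping at all. A rat that loses pace may grip the rod and ride around with it, and lower muscle tone could cut that ride short. Fall times alone would make this look like clumsiness. Stopping at the first ride could hide the side effect altogether. Take both times from every trial.

1. Film each run, and have someone blind to treatment note when the rat first completes a full revolution while hanging on.
2. Leave the rat in place with the clock running, and count every passive rotation.
3. Stop at a fall or 300 seconds. Flag trials that reach the limit or have no rotation.
4. Calculate walking time as time to the first rotation, or to the trial's end if there was none. Remaining time is total minus walking time, including any resumed stepping.
5. Analyze all three times and the counts by treatment and sex, with trials as repeated measures. If remaining time is often zero, get confidence intervals by bootstrapping whole rats.

The drug's effects on mean walking and remaining time add up to its total effect, so base your report on where the loss lies. Shorter walking time is consistent with impaired coordination. Similar walking time with earlier falls and fewer rotations suggests less ability or motivation to hold on. Only call walking unaffected if its confidence interval excludes a loss the team would care about.

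Weigh the rats, since heavier animals may cling less well, and measure grip strength before claiming weakness. Assess learning separately, from improvement across trials, and add a faster ramp if many runs reach the limit.

Check your first videos to see how much these rats actually cling. If they almost never rotate in either group, the two times coincide and fall latency is enough.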